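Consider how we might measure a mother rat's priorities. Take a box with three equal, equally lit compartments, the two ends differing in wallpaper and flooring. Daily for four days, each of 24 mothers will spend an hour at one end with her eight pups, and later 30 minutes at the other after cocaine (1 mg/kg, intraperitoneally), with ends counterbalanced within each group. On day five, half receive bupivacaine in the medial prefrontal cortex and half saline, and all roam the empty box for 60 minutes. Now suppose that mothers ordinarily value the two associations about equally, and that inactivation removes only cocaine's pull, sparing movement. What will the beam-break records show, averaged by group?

The beams provide two kinds of information: where each mother spends her time and how much she moves. Time in the three compartments must total 60 minutes, so any time withdrawn from one appears in the others. A mother drawn equally to both ends should divide most of her hour between them. If cocaine's pull disappears, that end becomes roughly neutral, and the pup end is left as the only learned attraction. Pup-side time should then rise even though the value of the pups has not changed.

A natural liking for one wallpaper or floor could influence individual rats. However, the ends are counterbalanced within each group, so that liking favours pups in half the animals and cocaine in the rest. It mainly adds scatter. To conceal the shift, it would have to hold rats at one end almost regardless of conditioning, which is unlikely in equally sized, equally lit compartments.

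Unequal familiarity is another consideration, since training gives four hours at the pup end and two at the cocaine end. Both ends have nevertheless been visited four times, so any remaining novelty difference should be small, and both groups share it. The less familiar centre may attract some exploration, but is unlikely to outweigh a learned attraction over an hour.

The saline group should therefore average about equal times at the pup and cocaine ends, probably with less in the centre, although individual mothers may favour either end. The bupivacaine group should show a clear pup-end preference, with more time there and less at the cocaine end than controls. Cocaine-side time should fall towards that of a neutral compartment, without reaching zero, and the centre may gain some of the freed time. Total beam breaks, reflecting locomotion, should be similar between groups.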